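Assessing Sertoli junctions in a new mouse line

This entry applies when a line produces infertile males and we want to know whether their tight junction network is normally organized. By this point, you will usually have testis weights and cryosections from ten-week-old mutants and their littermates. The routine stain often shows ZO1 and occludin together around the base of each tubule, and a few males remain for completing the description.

1. Record the section result only as basal localization, because a shattered network can look normal when cut edge-on.
2. Tease out fresh tubules, fix them and stain them whole for ZO1, so that entire cell borders remain visible.
3. Collect confocal stacks from the surface and project only the near junctional layer, since the far wall can mask gaps.
4. Judge whether the outlines connect in several regions per mouse, because junctions vary with stage.
5. Require a connected mesh in littermates processed alongside, since handling can also cause breaks.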